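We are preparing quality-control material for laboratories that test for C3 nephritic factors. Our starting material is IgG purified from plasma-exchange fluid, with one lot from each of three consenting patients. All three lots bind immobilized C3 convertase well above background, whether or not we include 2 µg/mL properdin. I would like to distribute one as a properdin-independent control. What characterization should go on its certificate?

The certificate needs evidence that the lot stabilizes convertase both with and without properdin. Your binding results cannot supply that. Properdin-inhibited antibodies frequently remain positive at 2 µg/mL, which is less than serum contains, and a mislabelled control would pass the error to every recipient.

Start with retained patient serum, if available, mixed equally with normal serum. Form convertases on rabbit erythrocytes while blocking C5, and develop lysis afterwards. Follow the time course with and without the properdin inhibitor Salp20 at 6.25 µg/mL of undiluted serum. Take readings once controls have returned to background, typically at 30 and 40 minutes without inhibitor and 50 and 60 minutes with it.

Express mean lysis as a ratio to identically treated pooled normal serum in that run. For each condition, require a ratio above the healthy donor mean plus three standard deviations, having checked for outlying donors. Independent activity passes both conditions, dependent activity passes only with properdin, and inhibited activity passes only without it.

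Next, test the lots themselves at equal IgG doses in normal and properdin-depleted serum, alongside control IgG. Pay close attention to effect size. Strong stabilization in depleted serum with only a trace in normal serum fits the inhibited type and should disqualify the lot.

Finally, assemble the ELISA convertase with 0, 0.5, 1, 2 and 4 µg/mL properdin, adding higher concentrations to bracket half-maximal inhibition (IC50). Subtract each lot's C3b-only reading, divide by its zero-properdin value, and fit a three-parameter logistic curve. Expect independent antibodies to lose binding too, although at higher concentrations. Experience with these values is limited and comes from diluted serum or plasma, so calibrate with functionally typed IgG in your own laboratory.

Certify the functional subtype, and list both stabilization ratios, the IgG dose, and the IC50 with its confidence interval.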